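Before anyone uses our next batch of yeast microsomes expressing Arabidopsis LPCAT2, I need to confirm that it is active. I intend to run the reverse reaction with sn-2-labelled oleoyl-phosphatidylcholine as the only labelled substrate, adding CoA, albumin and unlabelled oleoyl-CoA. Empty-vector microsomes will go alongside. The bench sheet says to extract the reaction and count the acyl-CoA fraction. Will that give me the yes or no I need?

I should ask where the released label will end up. There is a case in which this bench sheet misleads. When LPCAT2 removes ricinoleate from phosphatidylcholine in yeast microsomes, nearly all of it turns up as free acid in the chloroform, trap or no trap. An acyl-CoA count then makes a preferred substrate look poor, and the free acid has to be added in.

My only labelled acyl group is oleate, though, and released oleate is recovered mainly as acyl-CoA. The sheet sends me to the fraction that holds most of my product. I don't need to assume that recovery is complete, since I only want to know whether the batch works.

I'll extract with acetic acid and chloroform/methanol, keep the aqueous phase with the protein, and wash it with chloroform to remove leftover labelled lipid. Then I'll saponify, acidify, extract the fatty acids, separate them and count the oleate. The empty-vector tubes get identical treatment. If labelled acyl-CoA is clearly above that background, I'll mark the batch as active and hand it out.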